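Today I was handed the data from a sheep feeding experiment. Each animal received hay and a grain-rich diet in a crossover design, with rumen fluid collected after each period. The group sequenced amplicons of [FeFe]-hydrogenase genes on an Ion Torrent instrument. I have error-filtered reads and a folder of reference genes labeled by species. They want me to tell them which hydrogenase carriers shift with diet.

My first thought is to train on the species lineages, but these genes move between taxa, and one genome often holds several distant copies. Unlike sequences would share a name, while near matches would vote for different phyla. I could end up with little beyond "Bacteria."

So I need the gene tree inside the labels. I will place each copy on a protein tree with published group members, leave doubtful ones unassigned, and keep environmental sequences within clades, padding their lineages. Then every rank gets its clade, from `CladeX_Bacteria;` through `CladeX_Genus;`. That gives the votes somewhere to converge when the host is unclear.

For OTUs I will start with OptiClust at 97%, since greedy clustering might lump variants and conceal a diet response. I will classify representatives at a trial bootstrap cutoff of 50 and report clade plus deepest supported taxon. Diet tests will stay within animals, using the whole table and about ten rarefactions.

I do not know how much this will help for hydrogenases. I will compare prefixed and plain versions of the same references, and count errors on held-out sequences.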